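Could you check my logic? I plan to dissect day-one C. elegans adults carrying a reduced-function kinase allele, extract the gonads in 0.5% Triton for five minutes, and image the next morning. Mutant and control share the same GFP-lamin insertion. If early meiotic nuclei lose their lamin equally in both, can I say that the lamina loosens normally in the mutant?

Many reviewers would ask about the tag, but a shared insertion keeps that comparison fair. My concern is that you would be certifying a partly disabled system after one strong push. Once a response approaches its maximum, quite different activities give similar answers. Biochemists meet this with APC, a protein that promotes β-catenin tagging: when the kinases run flat out, so much is tagged anyway that APC variants look alike.

Your allele may leave enough phosphorylation for Triton to strip the rim, and you would then call a real defect normal.

You could claim only normal extractability. Partial mutants can extract like wild type while lacking the usual fall in rim-to-interior lamin ratio at meiotic entry. Prepare unextracted gonads too, and measure that ratio in equatorial confocal sections after background subtraction. Compare genotypes on each gonad's transition-zone mean divided by its mitotic mean. A rise toward 1 indicates a defect. If both assays match wild type, write "no detectable effect".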